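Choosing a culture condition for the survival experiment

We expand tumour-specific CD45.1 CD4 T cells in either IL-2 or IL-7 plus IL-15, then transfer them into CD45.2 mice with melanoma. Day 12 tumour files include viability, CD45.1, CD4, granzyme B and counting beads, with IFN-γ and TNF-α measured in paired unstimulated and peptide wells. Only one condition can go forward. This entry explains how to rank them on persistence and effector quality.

1. **Gate live singlets, then all CD45.1-positive cells.** Set the boundary on untransferred tumour-bearing mice. Within a week, many activated donors in tumours can lack CD4, so requiring it undercounts persistence.

2. **Split by CD4 afterwards.** Measure the negative fraction, f, in unstimulated wells, because peptide can itself lower CD4. Total donors equal the CD4-positive count divided by (1 − f).

3. **Report function for all donors and each subset.** Negative cells tend to carry more granzyme and kill better, but co-produce cytokines less often. Omitting them understates cytotoxicity and inflates polyfunctionality.

4. **Rank conditions on each mouse's all-donor values.** The conditions may differ in f, so the bias need not cancel. If half of one product lacks CD4, a CD4 gate halves its apparent persistence and could reverse your choice.

5. **Verify the negative cells before committing.** They should express TCRβ, lack CD8 and non-T lineage markers, and respond to cognate peptide. Evidence for this pattern comes from one transgenic specificity, and the subset has not been shown to be necessary for tumour control, so a high f alone should not decide the ranking.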